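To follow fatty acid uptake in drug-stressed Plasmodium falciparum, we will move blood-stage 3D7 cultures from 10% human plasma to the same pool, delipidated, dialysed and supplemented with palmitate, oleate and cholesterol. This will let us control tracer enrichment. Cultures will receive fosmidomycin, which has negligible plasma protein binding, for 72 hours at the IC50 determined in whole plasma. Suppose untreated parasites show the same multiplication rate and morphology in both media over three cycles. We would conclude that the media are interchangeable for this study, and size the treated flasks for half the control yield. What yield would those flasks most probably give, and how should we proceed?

What does equal untreated growth establish? It shows that the supplemented medium is adequate while the parasite makes its own isoprenoids. The treated flasks need something more. The same dose must cause the same harm in both media, and no planned control tests that.

Could the free drug concentration change? Hardly, since fosmidomycin barely binds plasma protein. Could fatty acids or dialysable nutrients be limiting? Three normal cycles argue against a general shortage.

What might matter only under the drug? Fosmidomycin blocks isoprenoid precursor synthesis in the apicoplast. That deprives the parasite of prenyl groups for proteins, along with ubiquinone and dolichols. Outside supply can soften this block, since added geranylgeraniol gives partial rescue. Plasma carries lipophilic isoprenoids, and delipidation should remove much of that pool. Palmitate and oleate cannot replace them. Nor can cholesterol be turned back into prenyl precursors.

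Would untreated parasites notice the loss? Probably not, because their own synthesis covers demand. Partly inhibited parasites could depend on even modest salvage. So the IC50 in whole plasma may include some protection that the new medium lacks. I don't know how much usable isoprenoid this pool contains. But near the midpoint of a dose response curve, a small shift can change yield considerably.

I therefore expect the treated flasks to give less than half the control yield, perhaps much less. The direction seems likely to me, though I can't defend an exact figure. The surviving parasites would also be more stressed than intended, which could change their fatty acid uptake.

How would I proceed? Before sizing the flasks, I would run a 72 hour fosmidomycin titration in both media side by side, at the planned haematocrit and starting parasitaemia. I would then take the dose and flask volume from the curve in the actual labelling medium.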